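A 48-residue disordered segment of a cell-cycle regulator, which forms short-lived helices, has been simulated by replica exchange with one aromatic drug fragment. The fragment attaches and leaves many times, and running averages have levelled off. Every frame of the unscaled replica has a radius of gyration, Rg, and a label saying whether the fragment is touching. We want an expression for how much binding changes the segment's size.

Both labels come from one ligand-containing trajectory. If the fragment captures compact conformations, finite sampling may leave extended ones unbound. Introducing a matched ligand-free (apo) run gives, for mean Rg:

bound − unbound = (bound − apo) − (unbound − apo).

Only the first bracket measures binding's effect. The second should vanish at equilibrium in a large box, yet can reach about 1 Å despite apparent convergence, explaining the whole gap. Its generality is uncertain, so run apo and measure both. Because averages hide redistribution, also compare compact helical populations on joint Rg–helicity maps.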